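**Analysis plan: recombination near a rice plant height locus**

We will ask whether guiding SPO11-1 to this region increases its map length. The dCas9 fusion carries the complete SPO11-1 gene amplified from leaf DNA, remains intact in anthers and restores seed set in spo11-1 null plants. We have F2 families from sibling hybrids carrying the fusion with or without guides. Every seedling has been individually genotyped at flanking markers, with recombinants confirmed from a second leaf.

An inactive fusion is a concern in rice when SPO11-1 comes from cDNA. Ours retains its introns and rescues the null, so it needs no redesign. Likewise, mixed parental pollen controls for false recombinants in pollen typing, whereas our calls come from confirmed seedlings.

We will therefore use the standard comparison. For each group, we will divide recombinant chromosomes by twice the number of plants, then report the guided-to-unguided ratio with a confidence interval and no background subtraction. Because evidence for stimulation is limited and inconsistent, we will check any increase in another generation.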